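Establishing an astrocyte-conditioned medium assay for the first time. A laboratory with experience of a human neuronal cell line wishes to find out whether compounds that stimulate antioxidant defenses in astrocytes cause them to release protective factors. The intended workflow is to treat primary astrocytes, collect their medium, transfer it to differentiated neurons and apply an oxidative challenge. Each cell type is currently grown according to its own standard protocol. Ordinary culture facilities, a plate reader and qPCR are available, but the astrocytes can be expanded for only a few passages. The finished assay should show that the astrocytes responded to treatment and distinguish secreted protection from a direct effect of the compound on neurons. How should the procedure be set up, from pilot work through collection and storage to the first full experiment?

Build the assay around a treatment, washout and collection sequence, and pilot each part separately.

1. Bank early-passage astrocytes. Find one serum-free medium both cell types tolerate, starting with Neurobasal/B-27. Neuronal medium based on Advanced DMEM/F12 can itself activate Nrf2 in human astrocytes, leaving compounds no room to act.
2. Titrate the compound for viability and response, using 5 µM sulforaphane as a positive control. Measure HMOX1, NQO1 and GCLM by qPCR at 6 and 24 hours. Medium effects may vary with cells and readout, so compare vehicle and sulforaphane in both maintenance and candidate media. If the baseline rises and induction disappears, change the basal medium first.
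3. Titrate hydrogen peroxide, initially 10 to 300 µM, to kill about half the neurons in vehicle-conditioned medium. Pyruvate and B-27's antioxidants scavenge peroxide, so omit them where possible, checking that formulation in step 2.
4. Treat astrocytes for 24 hours, wash three times and condition fresh medium for 24 hours. Harvest parallel wells for qPCR.
5. Spin at 2,000 g for 10 minutes and store single-use aliquots at −80°C. Compare fresh with frozen first, since thiols oxidize readily.
6. Give neurons 50% conditioned medium overnight, challenge, and measure ATP 24 hours later.

For the full experiment, compare treated and vehicle-conditioned media, fresh medium, direct compound, and medium from identically treated and washed cell-free wells, each with and without challenge. Use three independent astrocyte preparations.

Astrocytes can release stored compound, so also spike vehicle-conditioned medium with plausible carryover concentrations, ideally checked by outsourced LC-MS. Protection beyond this control supports secretion. If it survives replacing the medium before challenge, simple peroxide scavenging is unlikely.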